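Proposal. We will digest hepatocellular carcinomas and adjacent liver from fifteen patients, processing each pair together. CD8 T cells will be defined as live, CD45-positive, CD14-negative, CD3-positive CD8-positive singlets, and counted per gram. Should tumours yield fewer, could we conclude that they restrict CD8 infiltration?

Review. Your definition treats one marker as proof of another lineage. In tissues where its exclusivity was never established, such a marker can catch additional cells, more in one group than another. In retinal cultures, a "neuronal" stain also labels support cells, especially after loss of blood supply, exaggerating regrowth.

Similarly, genuine liver CD8 T cells can bear CD14, apparently from myeloid contact, and the fraction can be about threefold higher in these tumours. Your gate alone could produce the deficit, while also discarding strong cytokine producers from adjacent liver.

Please drop "CD14-negative" from the definition and record CD14 in its own channel. Findings differ among laboratories, so measure the positive fraction in each fresh sample, checking size and ideally images to exclude doublets. Compare totals containing both subsets before drawing conclusions about infiltration.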